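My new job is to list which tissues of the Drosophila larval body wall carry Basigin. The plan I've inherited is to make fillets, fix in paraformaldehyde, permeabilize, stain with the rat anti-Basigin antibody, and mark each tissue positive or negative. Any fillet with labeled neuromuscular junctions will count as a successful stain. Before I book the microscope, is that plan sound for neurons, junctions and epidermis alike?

The junctions are being asked to certify a result in a different cell type. For the epidermis they can't. With this antibody, fixed-first fillets can show labeled junctions and sensory neurons while epidermal Basigin goes undetected. My quality check would pass, and I could enter a false negative.

So the epidermis needs its own fillets, with the primary applied before fixation. I'll cover them with antibody at 1:100 for 15 minutes at room temperature, omitting detergent so the membranes stay intact. After three PBS rinses, 3 minutes apart, they go straight into 4% paraformaldehyde for 18 minutes. Only then do I permeabilize and add counterstains and secondaries.

That order gives signal at epidermal cell borders and along dendrite segments that overlap Coracle. Why the order matters is unknown. GFP protein traps look similar, which is reassuring without proving the stain specific, and I won't see intracellular pools this way.

I'll keep the inherited protocol for neurons and junctions, and fill in the epidermal entry from live-stained fillets.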